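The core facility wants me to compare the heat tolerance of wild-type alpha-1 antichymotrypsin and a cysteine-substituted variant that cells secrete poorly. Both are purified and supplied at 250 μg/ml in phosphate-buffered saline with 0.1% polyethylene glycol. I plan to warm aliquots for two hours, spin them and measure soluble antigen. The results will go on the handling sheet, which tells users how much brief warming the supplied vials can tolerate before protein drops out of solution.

A poorly secreted serpin with an extra cysteine makes me think of yeast-expressed Arg378Cys C1-inhibitor, which resembles wild type in buffer but is less heat-stable in 30% Ficoll. If I were trying to explain the poor secretion, I would treat a hidden difference as a risk and run both media.

These numbers, though, are for a handling sheet. The protein will be sitting in the very buffer I am testing, so its behaviour there answers the question directly. Ficoll would double my samples to describe a liquid that isn't in the vials.

I'll take both proteins as supplied, hold aliquots for two hours at temperatures spanning and exceeding likely handling conditions, and leave reference aliquots at 4 °C. After 20 minutes at 10,000 × g, I'll assay the supernatants by ELISA and calculate the fraction retained against those references.

If the curves coincide, both products can carry the same solubility limit, with the formulation and exposure time stated. I'm going ahead in buffer alone.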